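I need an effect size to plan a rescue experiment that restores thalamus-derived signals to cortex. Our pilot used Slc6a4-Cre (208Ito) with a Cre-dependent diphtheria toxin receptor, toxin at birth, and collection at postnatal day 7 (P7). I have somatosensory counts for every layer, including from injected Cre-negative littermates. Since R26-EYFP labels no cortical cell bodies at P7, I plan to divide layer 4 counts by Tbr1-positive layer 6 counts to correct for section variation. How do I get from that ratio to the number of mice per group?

Change the denominator before calculating anything. This driver weakly labels layer 6 at birth, and the label is gone by P7 even though recombination is irreversible. Little receptor is needed for killing, so expect to lose about half of those neurons. Halving the denominator doubles your ratio and could turn a real layer 4 deficit into an apparent gain.

1. Examine the reporter in untreated newborns. Include cortex, raphe and sensory thalamus, and consider every faint population at risk. Take specificity controls only from cells unlabeled at that age, which should include layers 2/3 and 5.

2. Collect dosed pups and controls on each day up to P7, and stain for dying cells and gathering microglia. Deep-layer death can be mild at first, surge around P5 to P6, and look nearly normal by P7. These expectations rest on small groups, so confirm them in your colony.

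3. Recount the pilot in strips of constant width, averaging within each mouse. For every layer, report 100 × ablated count / mean count in injected Cre-negative littermates.

4. Establish how much of the deficit a thalamic rescue could address. Electroporate the receptor into thalamus at embryonic day 11.5 and give toxin at birth. In a separate group, electroporate cortex at that age to deplete layer 6 alone. Assign the layer 4 deficit to thalamus if only the first manipulation reproduces it.

5. Size the rescue from that deficit. Let d be the smallest recovery worth detecting, in cells per strip, and s the standard deviation between mice. For 80% power at a two-sided 5% level, you need roughly 16 × (s/d)² mice per group. Add a margin for small samples, litter effects and losses.

Do not make layer 6 recovery a criterion for success. Those cells are probably killed directly, although lost thalamic connections may also contribute.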